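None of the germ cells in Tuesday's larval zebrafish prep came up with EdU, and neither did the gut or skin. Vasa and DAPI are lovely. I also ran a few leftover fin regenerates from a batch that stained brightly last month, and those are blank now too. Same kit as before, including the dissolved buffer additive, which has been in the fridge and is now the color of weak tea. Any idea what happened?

The buffer additive has almost certainly oxidized. It is the reducing agent that keeps copper in the form the click reaction needs, and once it turns brown it should be thrown out. The blank fin regenerates point to detection, since you know that batch incorporated EdU.

Make new additive from unopened powder, or use freshly dissolved sodium ascorbate, with a 100 mM stock diluted to 10 mM in the reaction. The solution should be colorless or very nearly so. Add it last and use the cocktail within 15 minutes. Store dissolved kit additive in single-use aliquots at minus 20°C from now on.

Keep Tuesday's larvae, because the EdU is still in their DNA and they can very likely be rescued. Unmount them if necessary, wash thoroughly in PBS with 0.5% Triton, and repeat the click reaction for 30 to 60 minutes at room temperature in the dark. Avoid sodium azide and EDTA in those washes, as both interfere. The Vasa antibody signal should survive, and you can reapply DAPI afterward.

Try a couple of fin regenerates and one larva first. If the fins stay blank with fresh additive, check the imaging channel, then replace the dye azide and copper solution. If the fins light up but the larval gut doesn't, increase permeabilization before questioning Tuesday's EdU pulse.

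If only the germ cells stay blank, they may still be dividing, since EdU immersion can miss them at about 8 to 13 dpf. This may vary between labs, so check wild-type siblings with tyramide-amplified phospho-histone H3, scoring nucleus-wide signal, and with germ cell counts two days apart.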